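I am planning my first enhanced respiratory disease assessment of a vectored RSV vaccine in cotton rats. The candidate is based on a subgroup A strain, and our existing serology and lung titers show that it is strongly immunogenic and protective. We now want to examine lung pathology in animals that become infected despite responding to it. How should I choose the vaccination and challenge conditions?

Combine borderline vaccination with a subgroup B challenge of normal size. A matched challenge leaves almost every responder protected, and increasing it tenfold tends only to add background alveolitis. Mismatch alone is also insufficient, as stronger vaccination cross-protects.

For an A2-based Ad26 prefusion F vector, start at 2×10⁵ to 6×10⁵ particles, leaning low. Seven weeks later, administer 10⁵ pfu of B Wash 18537, and sample lungs after five days.

Those doses may not transfer to your product, so titrate in two- to threefold increments until about 75% develop binding or neutralizing antibodies. Enrollment equals the number of infected responders you need divided by their frequency in that pilot, plus a reserve. Expect half or more of the animals to fall outside that category.

Evaluate infected responders, protected responders and infected nonresponders individually against mock, prior-infection and formalin-inactivated vaccine controls. The last must significantly exceed the other two in alveolitis. Include fully protective doses as well, because pathology can arise without recoverable virus, and remember that rodents cannot settle infant safety.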